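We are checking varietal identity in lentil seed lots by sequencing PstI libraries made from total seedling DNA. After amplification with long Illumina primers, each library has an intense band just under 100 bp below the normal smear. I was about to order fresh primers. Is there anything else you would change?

Seedling extracts carry multicopy mitochondrial DNA, which long primers may bind partially, producing dimer-sized amplicons that fresh primers would not prevent. This probably explains common bean's 90 bp product, but lentil needs its own controls. Process water alongside lambda, nuclear, chloroplast, mitochondrial and total DNA. Bands in water or lambda implicate reagents. If only mitochondrial and total DNA give the band, deplete organelles with buffered 0.5% Triton X-100, extract from pelleted nuclei and switch to two-step PCR with annealing at 72°C. Look for a weaker band before size selection.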